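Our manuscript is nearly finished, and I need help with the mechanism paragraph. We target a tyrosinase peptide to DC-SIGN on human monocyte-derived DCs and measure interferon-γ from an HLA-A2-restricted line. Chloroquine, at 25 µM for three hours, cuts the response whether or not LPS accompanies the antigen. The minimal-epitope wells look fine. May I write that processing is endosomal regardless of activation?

That sentence could mistake a loss of HLA-A2 for a processing block and miss a change of route with LPS. Chloroquine can deplete surface HLA-A2, which could depress both arms while excess epitope keeps your controls looking healthy. Meanwhile, concurrent TLR4 signaling can make presentation rely on the proteasome. Support for both effects is slim, so test them with your construct.

Begin by repeating your exact treatments and staining HLA-A2. Within each donor and activation state, express background-corrected fluorescence as a fraction of vehicle. Also retest chloroquine with epitope titrated down to your construct's response level. If HLA-A2 declines, the paper should say that reduced MHC-I and impaired processing remain inseparable.

Next, try epoxomicin (0.25 µM), MG132 (10 µM) and a cathepsin S inhibitor (5 µM), starting half an hour before the pulse and continuing throughout. Give antigen alone or together with LPS (100 ng/ml), and verify HLA-A2 and viability again. Add a 45-minute CD107a/b readout, since inhibition can fade overnight.

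Write a separate conclusion for each state. Wherever both proteasome drugs inhibit, confirm cytosolic processing through TAP blockade.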